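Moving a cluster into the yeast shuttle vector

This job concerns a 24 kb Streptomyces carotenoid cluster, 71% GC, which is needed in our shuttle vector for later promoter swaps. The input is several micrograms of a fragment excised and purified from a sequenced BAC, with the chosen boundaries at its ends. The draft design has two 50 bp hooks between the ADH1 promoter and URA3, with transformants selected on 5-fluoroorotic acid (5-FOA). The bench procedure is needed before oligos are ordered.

The donor is a purified BAC fragment, so nearly every donor molecule is the target and has matching sequence at its free ends. Yeast routinely joins such DNA through 50 bp overlaps. Use the design as drafted.

Short hooks become a concern when they must retrieve a rare fragment from a whole GC-rich genomic digest, where they can give no clones. For that job it is worth placing arms of about 1 kb outside the promoter-URA3 cassette. Here the target is abundant, and the extra PCRs would buy little.

1. Confirm that the fragment includes the complete upstream regions of the outer genes, because a shortened promoter can leave an intact cluster silent.
2. Take a unique 50 bp hook from each end, keeping their original order and orientation. Repeated sequence could direct recombination to the wrong place.
3. Insert the hooks between promoter and URA3, with a unique site such as PmeI between them. Follow the vector's usual junction design and stay within about 130 bp, so that reclosed plasmid still expresses URA3.
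4. Check that yeast carrying the uncut construct fails to grow on 5-FOA, since this sensitivity is what removes empty plasmids.
5. Linearize completely to expose the hooks, and transform spheroplasts with vector and fragment. Include a transformation with vector alone to show the background.
6. Select for the backbone marker on medium with 1 mg/ml 5-FOA. Insertion of the cluster separates URA3 from its promoter, allowing the desired clones to grow.
7. Run PCR across both junctions and within the cluster, because a URA3 mutation also permits growth.
8. Recover positive plasmids and compare their restriction patterns with the predicted map, which reveals deletions that the PCRs could miss.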